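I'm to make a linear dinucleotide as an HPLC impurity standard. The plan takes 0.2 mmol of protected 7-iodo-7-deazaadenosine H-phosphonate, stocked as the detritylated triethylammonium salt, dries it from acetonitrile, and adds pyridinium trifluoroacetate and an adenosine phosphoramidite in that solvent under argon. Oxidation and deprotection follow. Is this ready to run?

Against the usual sequence, one operation is missing, because the group it removes is already gone. But an operation can also leave a material in the state that the next reaction needs, and that benefit vanishes with it. If the benefit is solubility, adding a promoter won't replace it.

Here the missing operation is the acid and pyridine treatment. Without it, this salt barely dissolves in acetonitrile and couples poorly. I'd get little standard and might blame the activator, although neither more pyridinium trifluoroacetate nor ethylthiotetrazole rescues it. Treated material dissolves better, probably because it becomes the H-phosphonic acid.

So I'll restore the treatment, even with no trityl to remove. I'll dissolve the salt in 2.4 mL of dichloromethane, add 10 equivalents of water and 2.4 mL of 6% dichloroacetic acid in dichloromethane, and stir for 10 minutes. Then come 18 equivalents of pyridine, evaporation and three co-evaporations with dry acetonitrile, with no wash. Once the residue dissolves in 0.5 mL of dry acetonitrile, I'll add 1.3 equivalents of amidite, making 2 mL in all, and stir for 10 minutes without added activator.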